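Dear colleague,

Whenever we clean a sample, we select for the things that survive cleaning. Some Bacillus strains coat seedling roots in thick, clumpy films, much of which breaks away in a rinse. Count the bacteria on washed roots, and you will underrate those strains against rivals that grow as dispersed cells.

Centrifuges select too. Brain extract from mice with loose amyloid plaques can outscore other models for aggregates after a moderate spin, then come last after a much harder one, probably because plaque fragments now land in the discarded pellet. In both fields, a comparison between groups ends up reflecting what each lost in handling.

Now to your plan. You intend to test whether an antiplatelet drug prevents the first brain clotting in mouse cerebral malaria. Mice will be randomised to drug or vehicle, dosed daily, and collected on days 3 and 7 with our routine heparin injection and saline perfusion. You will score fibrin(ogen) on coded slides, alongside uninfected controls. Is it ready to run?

You would be comparing groups after a step that sorts your target by how well it sticks. Your vessel is the root, your perfusion the rinse, and your outflow the discarded pellet. The first coagula in this model are mobile and transient, so they would probably be lost. Both arms could then look clean on day 3, hiding a real benefit. And if the drug merely keeps clots from anchoring, clean day 7 slides could persuade you that none ever formed.

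Before starting, please add an onset readout that involves no perfusion. Gentler rinsing is advised for roots, but I wouldn't rely on it for clots that are already adrift. Do borrow the idea of looking before washing. Drop the heparin, and give 100 µL of fluorescent fibrinogen at 1.5 mg/mL intravenously, 48 and 24 hours before imaging. On day 3, label plasma with Evans blue and record two-photon series through thinned skull for 15–45 minutes in every group. Count moving coagula apart from occlusions, and only then perfuse. If vehicle mice are already positive, add an earlier day.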